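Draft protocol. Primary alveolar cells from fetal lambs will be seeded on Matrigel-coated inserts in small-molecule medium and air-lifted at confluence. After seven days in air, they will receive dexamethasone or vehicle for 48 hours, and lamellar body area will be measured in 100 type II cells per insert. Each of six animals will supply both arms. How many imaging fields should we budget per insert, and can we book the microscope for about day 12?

Comments. Variation between animals is the obvious concern, but taking both arms from each animal deals with it.

Your budget and booking both depend on the abundance of a minority cell type, yet the change of conditions is timed by the sheet as a whole. Where a late-forming population grows best before such a change, making it early leaves fewer cells to measure.

Human fetal type II cells are a case in point. They accumulate after confluence, possibly with the type I-like layer as a niche, and do so better submerged. They are therefore given 7–14 days under medium before 7–14 days in air. Lamb cells may differ, but if they are similar, you would spend extra fields hunting for scarce cells, and correcting the schedule would make day 12 too early. Settle this before booking:

1. Validate a type II marker in lamb cells, without relying on surfactant proteins alone.
2. Stain submerged inserts on days 3, 7, 14 and 21, recording positive cells per area and per total nuclei.
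3. Compare inserts lifted at the plateau with age-matched ones lifted at confluence or never lifted.
4. If the later lift gives more type II cells, adopt it, and book imaging nine days after it. Divide 100 by the mean type II count per field on that schedule to budget your fields.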